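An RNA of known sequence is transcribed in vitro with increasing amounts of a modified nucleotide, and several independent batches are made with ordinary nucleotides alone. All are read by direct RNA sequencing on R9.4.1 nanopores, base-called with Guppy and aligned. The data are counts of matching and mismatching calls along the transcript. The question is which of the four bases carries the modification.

The pore senses about five nucleotides at once, so a modification can spoil its neighbors' calls. Uridine is already the least reliable call, and a nearby disturbance plausibly tips it into error. That explanation is untested, but pooled mismatches can indeed rise most at U when cytidine is modified.

Write the error rate at position i as e(i) = mismatches / (matches + mismatches). It consists of a background b(i), estimated from the unmodified batches, and an excess d(i) = e(i) − b(i).

Averaging d by reference base removes the background but retains the extra errors at U. Many modest increases can outweigh fewer large ones, so keep the positions separate and examine the extremes.

Set minimum coverage and a noise threshold from variation between controls. Rank positions by d, and count reference bases in the highest and lowest 5%. The candidate is the base enriched at the top relative to both the bottom and the whole transcript. Its enrichment should survive other cutoffs and vanish between controls.

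This suggests only the parent base and is unreliable for 2′-O-methylation. Evidence is limited, so verify it with known standards.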